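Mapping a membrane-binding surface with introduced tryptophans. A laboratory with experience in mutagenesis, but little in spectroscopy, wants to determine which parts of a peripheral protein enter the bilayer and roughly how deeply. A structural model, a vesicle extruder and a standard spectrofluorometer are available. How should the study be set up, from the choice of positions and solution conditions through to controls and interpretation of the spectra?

Make single-tryptophan variants, identify inserted sites by their blue shifts, and estimate depth with brominated lipids.

1. Replace native tryptophans with phenylalanine. Choose eight to twelve exposed positions across the proposed binding face, preferably hydrophobic residues, plus two on the opposite face. Check folding and vesicle cosedimentation, since tryptophan itself can strengthen binding.

2. Extrude 100 nm vesicles, starting with 75:25 POPC:POPS plus any required lipid. Use 1 µM protein in 20 mM HEPES pH 7.4 and 150 mM NaCl at 25 °C. Titrate lipid to saturation, ideally below 0.5 mM.

3. Excite at 295 nm and scan 310 to 420 nm with 4 nm slits. Subtract matching vesicle blanks, and repeat the titration with N-acetyltryptophanamide to correct scattering losses. A narrow cuvette and crossed polarizers reduce scatter.

4. Scan the tryptophan-free parent under identical conditions, with and without vesicles. It should barely emit, but impurities or occasionally an ionized tyrosine (tyrosinate) can add a band near 345 nm, making buried sites look more exposed. If a band survives further purification, subtract it as an approximate background.

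5. Compare free and bound spectra. A shift from about 350 to 330 nm suggests burial. Confirm protection using 0 to 0.2 M acrylamide, correcting for its absorbance.

6. Substitute 30 mol% of 6,7-, 9,10- or 11,12-dibromo-PC for POPC. Their bromines lie roughly 11, 8 and 6.5 Å from the bilayer center, so the strongest quencher indicates depth.

Map sites onto the model as exposed, interfacial or inserted. A blue shift without lipid quenching may reflect a conformational change or oligomerization. If native tryptophans prove essential or the parent emits strongly, use NBD-labeled single cysteines with nitroxide lipid quenchers.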